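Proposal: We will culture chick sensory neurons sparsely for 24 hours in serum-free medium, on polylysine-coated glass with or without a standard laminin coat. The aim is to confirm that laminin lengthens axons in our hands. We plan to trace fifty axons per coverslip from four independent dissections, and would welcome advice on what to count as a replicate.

Review: Replication is useful only if the control leaves room for an effect, and these cells may furnish their own substrate. Something similar may occur when serum supplies an enzyme's lipid product and so conceals the effect of inhibiting that enzyme. Glass can support enough growth, apparently through shed proteins, to hide the adhesion molecule ALCAM. Reports are mixed, so anyone measuring its density dependence should check, using oriented protein on spaced anchors against a background passivated with polyethylene glycol.

Such masking requires the background to rival the added protein. Laminin is a strong promoter, giving axons roughly half as long again as the control, and ordinary coating reveals it. Proceed as proposed. Run both surfaces in every dissection, average the axons for each surface, and analyse the four paired differences.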